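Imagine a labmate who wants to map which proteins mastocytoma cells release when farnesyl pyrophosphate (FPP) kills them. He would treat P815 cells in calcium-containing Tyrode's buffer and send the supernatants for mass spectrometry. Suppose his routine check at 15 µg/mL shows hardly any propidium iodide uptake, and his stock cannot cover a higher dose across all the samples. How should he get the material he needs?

Most people would order more FPP. Yet these cells can need several times less in plain saline with calcium added last, responding from about 10 µg/mL. He should wash them, titrate FPP in calcium-free saline, wait ten minutes, and trigger death with 2 mM CaCl₂. The wait may contribute nothing, since saline itself might sensitise the cells. Saline might also alter protein release, so he needs matching samples without FPP. He should check dye uptake over an hour and switch formats if an affordable dose kills clearly.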